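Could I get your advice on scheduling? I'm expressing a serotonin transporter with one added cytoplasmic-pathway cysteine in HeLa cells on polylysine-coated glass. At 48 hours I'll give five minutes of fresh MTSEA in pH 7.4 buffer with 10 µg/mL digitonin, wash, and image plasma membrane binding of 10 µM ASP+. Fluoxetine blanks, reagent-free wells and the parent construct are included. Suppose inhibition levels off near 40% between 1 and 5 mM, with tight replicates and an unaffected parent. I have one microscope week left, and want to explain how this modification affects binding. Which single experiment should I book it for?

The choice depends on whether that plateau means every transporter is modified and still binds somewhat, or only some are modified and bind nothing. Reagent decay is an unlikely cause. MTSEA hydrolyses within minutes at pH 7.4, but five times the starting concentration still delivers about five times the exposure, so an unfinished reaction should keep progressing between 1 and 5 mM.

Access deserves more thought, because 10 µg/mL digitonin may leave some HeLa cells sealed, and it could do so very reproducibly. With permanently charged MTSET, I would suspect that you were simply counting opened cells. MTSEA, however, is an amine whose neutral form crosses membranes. But does crossing mean that it modifies this cysteine, in a cytoplasm full of competing thiols? That can't be assumed, or calculated from what you have. What is known comes from a small amount of experimental data: MTSEA can fail to label the transporter's cytoplasmic face in sealed cells, and inhibition that stalls at low digitonin can become complete near 25 µg/mL. Your residual binding may simply belong to unmodified protein.

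I would book a digitonin series running from zero to above 25 µg/mL, keeping MTSEA at 5 mM. Compare each dose with detergent-matched, reagent-free wells, checking that plasma membrane binding is preserved. Only when more detergent stops increasing inhibition can you say how much the modification affects binding.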